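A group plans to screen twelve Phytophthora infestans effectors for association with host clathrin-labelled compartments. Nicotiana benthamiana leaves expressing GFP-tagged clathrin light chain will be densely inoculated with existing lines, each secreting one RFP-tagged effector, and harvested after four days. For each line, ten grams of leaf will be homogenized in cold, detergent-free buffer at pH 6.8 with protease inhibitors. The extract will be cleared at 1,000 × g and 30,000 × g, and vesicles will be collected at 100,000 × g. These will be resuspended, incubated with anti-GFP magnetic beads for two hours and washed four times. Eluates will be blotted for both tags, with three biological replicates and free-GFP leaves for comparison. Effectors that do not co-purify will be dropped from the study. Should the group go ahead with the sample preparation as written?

The preparation follows the usual logic for isolating clathrin-coated vesicles, but because negatives will be discarded, it matters where a true association could be lost.

Cold, detergent-free buffer should keep cargo enclosed, and protease inhibitors limit degradation. Mildly acidic conditions favour assembled coats, so pH 6.8 is reasonable, although some uncoating during handling remains possible. Dense inoculation and ten grams of leaf favour detection without guaranteeing it for every line.

The 30,000 × g spin is harder to dismiss. Free coated vesicles should largely remain in suspension, but clathrin also labels the trans-Golgi network, early endosomes and plasma membrane patches. Much of that larger material could sediment at this step. An effector residing there might be thrown away while free vesicles still give a strong GFP band, making the negative look valid. Three replicates would simply repeat the loss. Omitting the spin, however, would load the beads with organelle fragments and pathogen debris.

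A positive could also arise from sticky membranes or from effector binding after homogenization. Free-GFP leaves, infected with the same line, control for adhesion to the beads, although soluble GFP will mostly be lost before capture. Hits will therefore be candidates for association, which is acceptable in a screen because they will be examined further. Wrongly dropped effectors get no second test.

The group should go ahead with one change: keep the 30,000 × g pellet, resuspend it gently and put it through the same bead capture alongside the vesicle fraction, with matching controls. An effector should be dropped only if it is detectable in the starting extract yet absent from both eluates despite good clathrin recovery. Recovery of coated vesicles is likely. Whether any effector occurs only in the heavier fraction is uncertain, but the written procedure could not reveal it.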